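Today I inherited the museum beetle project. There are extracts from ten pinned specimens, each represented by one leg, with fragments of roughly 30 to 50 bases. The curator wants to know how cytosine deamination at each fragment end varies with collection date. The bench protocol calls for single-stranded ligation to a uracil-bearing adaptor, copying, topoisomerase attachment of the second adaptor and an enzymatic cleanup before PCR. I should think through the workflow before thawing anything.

That cleanup uses uracil-DNA glycosylase and APE 1 to destroy dimers, yet uracil is exactly what I am measuring. Does copying first save me? Not reliably, because the copy only gains its second adaptor sequence during fill-in, after the original has been exposed to cutting. I could get ordinary yields, mapping rates and 5′ damage with a flattened 3′ C-to-T curve, and mistake that for something about museum storage.

So I will drop both enzymes and have the adaptor's uracil exchanged for a dSpacer, an abasic stand-in that suppresses dimers without them. The oligo should be short, 5′-phosphorylated and purified by HPLC. After ligation, Taq copying, second-adaptor attachment and purification, I will fill the nick for five minutes at 72°C, then denature and run a uracil-tolerant PCR.

Single legs may give so little DNA that dimers creep back, so a blank and an input series come first. The evidence for the artefact is also narrow. I can check it by preparing my richest extract both ways and comparing each end's C-to-T curve.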